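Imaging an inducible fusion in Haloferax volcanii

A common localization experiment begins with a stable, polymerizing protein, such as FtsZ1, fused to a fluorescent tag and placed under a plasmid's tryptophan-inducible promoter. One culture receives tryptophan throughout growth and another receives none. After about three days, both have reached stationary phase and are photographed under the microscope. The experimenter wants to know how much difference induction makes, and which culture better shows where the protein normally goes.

Compare the brightness of the foci and their fate during regrowth. Simply counting cells with foci can make the two cultures look equivalent, because the promoter leaks in stationary phase and a little protein probably suffices to form a visible spot. Uninduced cells tend to hold several small, dim spots. Continuously induced cells, even at 0.25 mM tryptophan, tend to hold one large focus roughly ten times brighter, which is probably an aggregate.

1. Grow precultures without tryptophan. The strain needs trpA on its plasmid or chromosome, since the supplement required by an auxotroph already induces expression.
2. Dilute into fresh medium and allow 12 to 18 hours of regrowth to obtain a low baseline. Induce parallel cultures at dilution, titrating between 0 and 0.25 mM.
3. Use common acquisition settings that span at least a tenfold intensity difference without saturation. If uninduced cells look empty on the shared display, add a labelled, rescaled panel. Start its maximum near one tenth of the induced maximum above background, then adjust it from your measurements.
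4. Report spot number, size and intensity beside the share of cells with foci, and count rings separately. Calculate cellular intensity as mean pixel value minus background, and plot it logarithmically alongside plasmid-free cells.
5. Image at 0, 6, 12 and 18 hours. Expect uninduced spots to give way to midcell rings and clear within about 12 hours, although faint rings may remain. If single bright foci persist, reduce or shorten induction.

Judge normal localization from regrown cells that lack persistent bright foci. The tenfold ratio rests on limited evidence, so measure it for your own construct using the same plasmid in both cultures. Aggregation is inferred from brightness and persistence and lacks biochemical confirmation. Free tags and scarce fusions may form few foci or none.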